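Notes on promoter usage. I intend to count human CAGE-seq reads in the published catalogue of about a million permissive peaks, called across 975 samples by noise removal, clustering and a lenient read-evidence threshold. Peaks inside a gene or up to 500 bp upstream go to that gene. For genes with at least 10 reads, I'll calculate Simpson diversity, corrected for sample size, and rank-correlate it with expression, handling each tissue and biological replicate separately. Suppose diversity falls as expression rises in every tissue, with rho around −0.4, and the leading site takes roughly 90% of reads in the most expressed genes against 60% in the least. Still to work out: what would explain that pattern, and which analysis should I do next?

A CAGE count begins as an initiation event, survives as capped RNA, and is captured, mapped and assigned to a peak. Unstable transcripts are underrepresented, and starts outside the catalogue or beyond the upstream window are left behind. The final diversity therefore describes surviving RNA ends assigned to each gene.

Along the way, cleaved and recapped RNA or stray uncapped fragments can mimic starts, and a lenient catalogue will admit some. However, these products scale roughly with their parent transcript, and abundant genes are the likeliest to have them called as peaks. That would flatten or oppose the observed trend. Simpson diversity also depends on squared proportions, so rare false sites count for little. Background independent of expression could act in the observed direction, but lowering the leading share from 90% to 60% would require about a third of the reads in weak genes to be spurious. That is unlikely for cap-selected reads restricted to narrow, noise-filtered peaks.

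At the counting step, ten reads give a noisy estimate, but the sample-size correction removes the main bias. Small samples also tend to exaggerate the leading site's share, so they would not create the low value in weak genes.

The pattern is therefore most likely real: highly expressed genes concentrate their output at one start site. A good working explanation is that much alternative initiation is imprecision, which selection suppresses more strongly where wasted or faulty transcripts cost more. The alternative is that high expression simply comes from activating one strong promoter over weak basal starts. The next analysis should compare each gene across tissues at equal read depth, asking whether diversity falls as its dominant promoter switches on or remains characteristic of the gene. Comparing sequence constraint at major and minor sites would then test function, with weak constraint at minor sites supporting imprecision.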